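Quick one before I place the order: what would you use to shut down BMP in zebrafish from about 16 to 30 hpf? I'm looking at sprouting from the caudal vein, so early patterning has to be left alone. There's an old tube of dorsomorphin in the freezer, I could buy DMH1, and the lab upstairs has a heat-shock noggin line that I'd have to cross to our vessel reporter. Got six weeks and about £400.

Buy DMH1. Dorsomorphin also inhibits the VEGF receptor, which would confound a sprouting experiment.

Make a 10 mM stock in DMSO and try 1, 5 and 10 µM on dechorionated embryos from 16 hpf, with matched DMSO controls. Choose the lowest dose that reduces phospho-Smad1/5 or venous sprouting while sparing the arterial intersegmental vessels, which depend on VEGF. Dilute into warm medium and mix immediately, as it can precipitate.

If the noggin fish are breeding adults, cross them to your reporter now as independent confirmation. You can use those embryos directly, so six weeks is plenty. Heat shock at 16 hpf for 30 to 60 minutes at 38°C, repeat around 24 hpf, and compare with heat-shocked siblings lacking the noggin transgene.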